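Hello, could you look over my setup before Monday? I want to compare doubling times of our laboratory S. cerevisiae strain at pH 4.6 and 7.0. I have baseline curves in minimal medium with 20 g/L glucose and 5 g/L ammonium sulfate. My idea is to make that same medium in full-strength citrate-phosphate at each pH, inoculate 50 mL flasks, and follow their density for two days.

Your pH 7 flasks contain enough buffer to delay growth by itself, which you could mistake for a pH effect. Even one-fifth strength does this. Simply diluting it would let ammonium acidify the medium, while substituting urea outright raises pH and can slow the cells considerably.

Supply ammonium sulfate and urea at 2.5 g/L apiece, so that their effects nearly balance and growth is preserved. One-tenth-strength buffer is then enough: use 9.4 mM Na₂HPO₄ with 5.3 mM citric acid for pH 4.6, and 16.5 mM with 1.8 mM for 7.0. Adjust the pH, filter instead of autoclaving, and pilot both media for lag and remaining drift.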